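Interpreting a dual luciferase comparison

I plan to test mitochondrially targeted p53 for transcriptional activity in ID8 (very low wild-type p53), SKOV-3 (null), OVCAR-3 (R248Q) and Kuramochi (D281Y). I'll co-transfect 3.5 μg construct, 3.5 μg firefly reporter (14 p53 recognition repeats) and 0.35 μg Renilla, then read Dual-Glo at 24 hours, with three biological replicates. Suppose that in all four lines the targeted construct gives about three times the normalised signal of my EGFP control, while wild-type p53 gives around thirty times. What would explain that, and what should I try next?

Your four backgrounds help narrow this down. Mitochondrial stress could activate the cells' own p53 and turn on the reporter, but that is only credible in ID8. SKOV-3 has none, and the OVCAR-3 and Kuramochi mutants are defective at these response elements. The same threefold rise in all four effectively dismisses that explanation.

Normalisation deserves a look, because p53 can repress the promoters driving Renilla, and the targeted construct may kill cells. However, Renilla would have to fall by about two thirds relative to firefly in every line. Death of co-transfected cells should lower both signals, so this is less likely to explain the whole effect, and your raw readings will help you check.

That leaves the construct itself. Adding a mitochondrial signal does not remove p53's nuclear localisation signals or its transactivation and DNA-binding domains. With strong expression and 14 binding repeats, a small nuclear pool could give a measurable signal. Yours is about 7% of wild-type activity after subtracting background (2/29), though that does not mean 7% of the protein is nuclear, since the reporter may saturate.

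The likeliest explanation is therefore that targeting removes most transcriptional activity, while a little fusion protein still reaches the nucleus. I would next mutate the main nuclear localisation signal (within residues 305–322 of human p53) in the targeted construct and repeat in SKOV-3, expecting a fall towards the EGFP level. Include a reporter with mutated p53 sites to confirm specificity, and check expression and localisation by blotting and imaging. If your aim is transcription-independent killing, test whether apoptosis persists once the residual signal is gone.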